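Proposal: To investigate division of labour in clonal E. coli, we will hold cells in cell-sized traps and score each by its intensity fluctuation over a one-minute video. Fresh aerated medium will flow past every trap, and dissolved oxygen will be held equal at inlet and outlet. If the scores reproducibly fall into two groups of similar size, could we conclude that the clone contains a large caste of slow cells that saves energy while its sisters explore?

Review: Many readers would suspect oxygen starvation downstream, but your perfusion and matched oxygen levels answer that.

My concern is the step from a population's distribution to its members' identities. Half of a group being inactive could mean that half are always inactive, or that everyone is inactive half the time. Observations that are short relative to the bouts give much the same histogram either way.

Here the second possibility is real, since tightly confined swimmers drop into long spells of low motion and come out again. Walls interfering with the flagellar bundle may be responsible. Your low group would absorb these cells, and you could end up explaining the evolutionary benefit of a caste that is much smaller than it looks.

Even a repeatable split overstates how many cells stay slow when cells switch, so measure persistence directly. Plot each cell's intensity standard deviation in a sliding five-second window, scaled to an empty trap. Set a threshold between the pooled modes, and measure each cell's time below it and the lengths of its spells. Only cells that are low almost throughout are candidates for your caste. State how many of them are indistinguishable from nonmotile controls, and lengthen the recordings if their fraction keeps declining with observation time. Any claim about exploration will also need tracking of unconfined cells.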